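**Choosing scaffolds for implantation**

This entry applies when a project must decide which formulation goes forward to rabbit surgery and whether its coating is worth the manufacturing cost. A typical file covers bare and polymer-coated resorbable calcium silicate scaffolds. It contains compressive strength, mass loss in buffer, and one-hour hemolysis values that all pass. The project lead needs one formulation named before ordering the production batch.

1. Measure hemolysis at 1 and 24 hours under identical loading before dropping any coating. Reactive scaffolds that pass together early can diverge sharply later.
2. Incubate saline controls, water-lysed controls and scaffold blanks for each period, because backgrounds drift overnight.
3. Convert blank-corrected absorbances to percentages with 100 × (sample − saline)/(water − saline), matching periods so that cell aging is excluded.
4. Use the 24-hour values in selection, since mass loss cannot stand in for them. Follow up high values, because evidence is sparse and tubes cannot prove harm in animals.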